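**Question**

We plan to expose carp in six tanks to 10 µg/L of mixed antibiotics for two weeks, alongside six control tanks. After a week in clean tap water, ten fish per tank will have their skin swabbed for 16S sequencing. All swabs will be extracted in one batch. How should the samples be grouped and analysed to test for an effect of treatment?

**Model answer**

Extraction batch is the obvious worry, but a single batch cannot separate the groups.

The week's delay resembles designs in which an effect vanishes before measurement, as when low oxygen's early suppression of natural killer cell granule release is no longer evident after a week. That requires the difference to be erased during the wait. In tank water it can be, probably because exchange carries off drugs and suspended bacteria, so washout water must be labelled by its own divergence from same-day controls.

These samples, however, are skin, which can remain detectably altered a week after such exposure, although the difference may be much smaller than at the end of dosing. Keep the date and group the swabs by treatment as usual. Calculate Bray–Curtis dissimilarities at equal read depth, run PERMANOVA with whole tanks permuted, and report the effect size alongside significance.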